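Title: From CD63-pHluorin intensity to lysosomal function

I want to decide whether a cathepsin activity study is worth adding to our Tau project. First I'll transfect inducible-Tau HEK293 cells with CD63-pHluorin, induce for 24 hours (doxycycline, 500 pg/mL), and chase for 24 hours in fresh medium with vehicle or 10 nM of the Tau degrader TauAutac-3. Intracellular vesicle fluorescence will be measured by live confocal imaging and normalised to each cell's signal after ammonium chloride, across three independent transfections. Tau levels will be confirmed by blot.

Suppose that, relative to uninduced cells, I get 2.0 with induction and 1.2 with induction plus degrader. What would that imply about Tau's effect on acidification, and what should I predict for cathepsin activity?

CD63-pHluorin places a pH-sensitive GFP in the lumen of late endosomes and lysosomes. With a pKa near 7.1, it is mostly quenched in these acidic compartments and brightens as their pH rises. Ammonium chloride neutralises them and reveals the total reporter, so your normalisation corrects for differences in expression or reporter accumulation. Well below the pKa, a doubling of fluorescence corresponds to roughly 0.3 pH units, although an exact figure needs calibration.

The induced cells also receive doxycycline, so could that be disturbing the lysosomes? Your dose of 500 pg/mL is about 1 nM, at least a thousandfold below the microgram-per-millilitre levels usually associated with cellular stress, and it is followed by 24 hours in fresh medium. The degrader group also receives the same doxycycline, yet returns most of the way to baseline. Doxycycline is therefore not a credible explanation.

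Provided the blot confirms induction and degradation, your result implies that Tau impairs acidification of CD63-positive compartments and that the defect is largely reversible. The fall from 2.0 to 1.2 removes 80% of the excess signal, leaving an average pH roughly 0.1 units above that of uninduced cells.

Cathepsins B, D and L depend on acidic conditions for maturation and efficient proteolysis, so predict lower activity after Tau induction and substantial recovery with TauAutac-3. The decrease may be modest, since twice the fluorescence does not mean half the activity.

The cathepsin study is worth adding. Use the same three groups and timing with a live-cell readout, such as Magic Red for cathepsin B, because a lysate assay sets the pH with its own buffer and would erase the direct effect you want to measure.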